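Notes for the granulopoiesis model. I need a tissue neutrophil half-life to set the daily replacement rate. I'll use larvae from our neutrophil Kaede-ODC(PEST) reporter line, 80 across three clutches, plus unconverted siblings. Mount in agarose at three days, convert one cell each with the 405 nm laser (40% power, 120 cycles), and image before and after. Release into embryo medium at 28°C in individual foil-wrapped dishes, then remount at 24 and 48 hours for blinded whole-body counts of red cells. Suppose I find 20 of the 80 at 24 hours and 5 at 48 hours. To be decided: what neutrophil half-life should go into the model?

The counts fall to a quarter each day, giving an apparent half-life of 12 hours. That equals cell survival only if living cells stay visibly red for 48 hours.

Ordinary Kaede would last, but this reporter carries the ODC PEST degron, which typically cuts protein half-life to a few hours. Conversion creates a fixed red pool, and all new Kaede is green. Even with a rough six-hour protein half-life, only 6% of the red signal would remain at 24 hours and 0.4% at 48. Living neutrophils will become green-only and be scored as lost. The tidy exponential is no reassurance, because cells with different starting brightness cross the detection limit at different times. Blinding and unconverted siblings cannot separate fading from death.

Using 12 hours would set replacement at about 1.4 pools per day, possibly several times too high.

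Decision: enter no half-life from this line, and treat 12 hours only as a rough lower bound. Measure the value with stable, untagged Kaede.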